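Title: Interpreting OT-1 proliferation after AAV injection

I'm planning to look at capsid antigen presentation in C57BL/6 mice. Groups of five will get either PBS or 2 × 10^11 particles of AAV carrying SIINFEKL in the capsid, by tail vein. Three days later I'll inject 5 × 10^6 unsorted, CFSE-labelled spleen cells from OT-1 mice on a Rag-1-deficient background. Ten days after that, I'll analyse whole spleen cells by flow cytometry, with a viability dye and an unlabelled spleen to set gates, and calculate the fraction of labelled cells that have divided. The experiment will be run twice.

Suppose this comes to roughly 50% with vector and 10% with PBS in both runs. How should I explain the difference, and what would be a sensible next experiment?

OT-1 cells recognise SIINFEKL on H-2Kb and halve their CFSE with each division. Dividing CD4 cells could muddy a whole-spleen readout, but Rag-deficient OT-1 donors have essentially no B cells or conventional CD4 cells, and host cells are unlabelled. The remaining donor myeloid and NK cells go into both groups and are unlikely to explain a fivefold difference.

Your result therefore indicates that capsid-derived SIINFEKL was presented on class I and was still available at or after day three, with 10% representing background division. Next, transfer cells at intervals after injection, such as days 1, 7, 21 and 42, to see how long presentation lasts, including AAV without SIINFEKL to confirm specificity.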